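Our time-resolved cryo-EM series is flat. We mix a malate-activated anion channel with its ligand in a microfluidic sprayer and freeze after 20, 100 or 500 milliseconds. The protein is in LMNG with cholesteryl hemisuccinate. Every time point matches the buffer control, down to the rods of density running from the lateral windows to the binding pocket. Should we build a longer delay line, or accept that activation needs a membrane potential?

Change the purification first. Every time point contains cholesteryl hemisuccinate (CHS), whose succinate can occupy malate sites and apparently keep the pore plugged with lipid. Longer mixing may never displace a competitor concentrated in the micelle.

Leave CHS out from extraction onward and freeze ordinary grids with and without malate. Classify on pore and window density without symmetry, looking for particles that have lost the plug. If malate shifts those populations, resume spraying. This mechanism has support from just one channel, so turn to bilayers and voltage if omission makes no difference.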